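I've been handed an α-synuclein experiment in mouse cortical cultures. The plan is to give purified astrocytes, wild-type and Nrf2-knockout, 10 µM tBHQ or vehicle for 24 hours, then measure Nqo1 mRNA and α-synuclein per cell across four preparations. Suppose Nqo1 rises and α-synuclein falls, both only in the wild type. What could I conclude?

I'd be triggering a protective response with a chemical that can itself do damage, and such tools can mask the benefit under test. For that to happen, the cells must be vulnerable enough for the harm to rival the protection. Cortical neurons may be: even with Nrf2 de-repressed, this dose can induce targets without lowering α-synuclein, possibly because of oxidative stress. With them I'd compare Jun induction at matched activation, which favours nanomolar CDDO-TFEA.

But these are astrocytes. They have strong antioxidant defences, need no de-repression, and do lower α-synuclein with 10 µM tBHQ. I'll run the plan as written and read that outcome in the ordinary way: tBHQ reduces the α-synuclein burden of astrocytes, and requires Nrf2 to do so.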